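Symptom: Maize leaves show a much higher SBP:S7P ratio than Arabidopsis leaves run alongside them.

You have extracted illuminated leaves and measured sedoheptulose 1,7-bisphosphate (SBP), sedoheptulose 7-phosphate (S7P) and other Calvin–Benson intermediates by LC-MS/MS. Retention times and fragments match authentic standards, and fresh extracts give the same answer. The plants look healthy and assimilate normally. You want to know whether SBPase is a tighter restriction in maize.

Likely cause: Much of the maize SBP peak may have no part in photosynthesis. An inactive pool, or a compound matching SBP in retention, mass and fragmentation, passes checks with both authentic and isotope-labelled standards. The ratio can be inflated around sixfold in maize and twofold in cassava, whereas Arabidopsis has not shown the problem. Do not use those figures as correction factors, because variation with cultivar and conditions is untested.

Remedy: Find out what fraction of your own SBP takes up newly fixed carbon.

1. Pass humidified air containing ambient-concentration ¹³CO₂ over leaves of every genotype, keeping growth light and temperature. Freeze-clamp a series between ten seconds and one hour without casting shade. Take unlabelled controls too.

2. Quantify each isotopologue of SBP, S7P and neighbouring intermediates, and correct for natural ¹³C. For a compound with n carbons, calculate enrichment as E = Σ(i × mᵢ)/n, with mᵢ the proportion bearing i labelled carbons.

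3. Inspect the plateaus, which decide the diagnosis. If all are low, check the gas supply and photosynthesis. If SBP joins the others at about 75–80% or above, keep its total. If much stays unlabelled while its product S7P labels strongly, the peak includes material from outside the cycle.

4. In that case, take f ≈ 1 − m₀ at the plateau for each metabolite. Confirm that it roughly equals E divided by the enrichment of well-labelled intermediates.

5. Present (SBP × f_SBP)/(S7P × f_S7P) together with the uncorrected ratio. Call it an estimate, since it supposes that the active pool is wholly replaced and the rest never labels.

6. Rerun any profile comparison with SBP removed, and rely on findings common to both versions.

If you cannot label, do step 6 and mark the ratio as unvalidated. Normalising to protein or chlorophyll leaves it unchanged. A difference that survives correction suggests a different balance among enzymes, but demonstrating flux control requires altering SBPase activity and measuring assimilation.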